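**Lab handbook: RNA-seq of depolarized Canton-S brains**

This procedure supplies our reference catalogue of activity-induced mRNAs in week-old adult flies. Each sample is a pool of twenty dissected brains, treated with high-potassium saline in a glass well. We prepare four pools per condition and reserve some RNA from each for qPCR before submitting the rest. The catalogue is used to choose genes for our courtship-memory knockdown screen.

The usual habit is to collect at 60 minutes, as for optogenetic or thermogenetic activation. KCl acts more slowly on gene expression, so that schedule produces a short catalogue filled with stress genes.

1. Make saline with 88 mM KCl, lowering NaCl correspondingly, to avoid an osmotic shock.
2. **Incubate for a full 90 minutes, then lyse without delay.** This matters most, because many more genes respond by then, and more strongly.
3. Collect both just-dissected pools and 90-minute normal-saline pools, so that incubation effects can be told apart from depolarization.
4. Measure hr38 before submission. Its cycle shift, log2(fold change), should be well beyond replicate noise. Early collection gives little more than one cycle, and less for sr.
5. When brains are plentiful, add 60- and 120-minute pools with their own controls, since the peak time is not established. Adopt the earliest with clear marker induction and stress genes no longer in the majority.
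6. Retest screen candidates using light- or heat-driven firing, because many hits depend on the stimulus.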